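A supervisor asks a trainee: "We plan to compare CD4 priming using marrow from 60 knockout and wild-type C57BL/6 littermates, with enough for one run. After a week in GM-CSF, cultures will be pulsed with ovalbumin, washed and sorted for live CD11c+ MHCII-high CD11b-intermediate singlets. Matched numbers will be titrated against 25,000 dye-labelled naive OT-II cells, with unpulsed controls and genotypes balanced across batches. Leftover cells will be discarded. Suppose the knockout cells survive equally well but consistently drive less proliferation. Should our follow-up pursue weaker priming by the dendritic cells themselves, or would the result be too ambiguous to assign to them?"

Marrow grown for a week in GM-CSF produces both dendritic cells and macrophages, and both can express CD11c. A knockout that shifted their proportions could make a bulk culture prime poorly without changing any dendritic cell. Here, however, the MHCII-high, CD11b-intermediate gate selects the dendritic population and largely excludes the CD11b-high macrophages. Matching sorted numbers then removes differences in yield. A few contaminating macrophages are an unlikely explanation for a consistent deficit across a titration.

Ovalbumin is added while the culture is still mixed, so macrophages take up some of it. At usual pulsing concentrations, soluble protein is in large excess, making competition unlikely to starve the dendritic cells. Washing and sorting then remove free antigen and culture cytokines. Neighbouring cells could have conditioned the dendritic cells during the week, but any lasting effect would travel with the sorted cells. That bears on where the gene acts, while leaving them responsible for the weaker priming.

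In the assay wells, both genotypes meet the same number of naive OT-II cells, which do not carry the knockout. Unpulsed controls reveal proliferation unrelated to ovalbumin, equal survival excludes simple loss of presenting cells, and littermates in balanced batches limit background and handling effects. Reduced uptake, processing, costimulation or cytokine production could each explain the result, and all are mechanisms for the follow-up to distinguish.

Discarding the leftovers forfeits later analysis of the other fractions. With only one run, that would matter if the interpretation depended on reconstructing which cells entered the wells, but the sort has already defined them and recorded the composition of each culture.

The risk of mistaking a change in culture composition for a dendritic cell defect is small. The experiment can proceed as planned, and the stated result would justify pursuing weaker priming by these cultured dendritic cells.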